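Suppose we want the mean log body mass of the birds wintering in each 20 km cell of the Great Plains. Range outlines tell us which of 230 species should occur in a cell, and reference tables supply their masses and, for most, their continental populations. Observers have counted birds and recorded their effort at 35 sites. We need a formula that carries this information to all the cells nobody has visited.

Begin with what an observer records. A site holds S species, each with log mass t and effort-corrected count n, so the mean over individuals is M = Σnt/Σn. A range map discards n and, at best, preserves the list, whose mean is m = Σt/S.

Taking covariance across species with divisor S, we have Σnt = S[mean(n) × m + Cov(n,t)]. Dividing by Σn gives

M = m + Cov(n,t)/mean(n).

Uneven abundance alone therefore creates no gap. Abundance must covary with mass, and in winter birds that association can be slight.

Now substitute guessed weights w, equal to population divided by range area. The same algebra gives an error of

Cov(w,t)/mean(w) − Cov(n,t)/mean(n).

The guess helps only if its term approximately cancels the real one. But w is constant across a range and varies enormously among species, so a few birds that may be scarce here can drive the first term. When the second is small, we have mostly added error. This makes m the starting estimator, and the procedure follows.

1. Build lists from winter ranges on an equal-area grid, excluding elevations a species does not use. Since m needs no populations, retain species lacking them.
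2. Compute Σt/S in every cell. Coding t as 0 or 1 gives a category's proportion.
3. Screen for the neglected association by correlating log n with t within each counted site.
4. Calculate M at well-separated, held-out sites, regress m on M, and report slope and R².
5. Repeat with w, also comparing on a shared species set, and prefer it only where validation improves.

The derivation assumed correct lists, but mapped lists can be substantially wrong even when their length is right. In practice, expect compressed gradients too. Algebra cannot guarantee a small covariance, and the empirical support is narrow, so repeat the checks for other places, taxa or cell sizes.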